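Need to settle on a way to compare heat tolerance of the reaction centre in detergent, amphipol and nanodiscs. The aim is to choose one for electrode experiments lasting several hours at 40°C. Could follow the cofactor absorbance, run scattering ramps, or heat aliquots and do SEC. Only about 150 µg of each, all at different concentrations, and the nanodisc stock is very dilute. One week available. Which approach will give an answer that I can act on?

Hold each preparation at 40°C and follow the cofactor absorbance, then run SEC on the endpoints if material allows. This tests your working conditions, and repeated spectra consume no protein. Scattering ramps could mislead because detergent, amphipol and nanodiscs scatter and aggregate differently, and an amphipol can keep damaged protein soluble.

1. On day one, take spectra and match all three to the nanodisc stock by cofactor absorbance, since the scaffold protein contributes at 280 nm. Use your electrode buffer, keeping the detergent sample at its usual detergent concentration, above the CMC.
2. Aim for an absorbance of about 0.1 or more in a 1 cm microcuvette. For a purple bacterial reaction centre, 100 µl at 0.5 µM takes about 5 µg and gives roughly 0.14 near 800 nm. Try this before concentrating the nanodiscs, which risks losses.
3. On days two to four, run three aliquots of each, capped and in the dark. Record full spectra at 0, 0.5, 1, 2, 4 and 8 hours, then overnight, keeping a control at 4°C.
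4. Plot the fraction of the native band remaining after baseline correction. Watch for blue-shifted absorbance from released pigment, and spin and reread the final samples to reveal precipitation.
5. On day five, compare heated and control samples by analytical SEC, allowing roughly 10 to 20 µg per injection. Check activity too, by light-induced bleaching and recovery or by photocurrent, since bound pigment doesn't guarantee charge separation.

Choose the preparation that retains the most activity over your experiment's length, with a threshold set beforehand, such as 90%. If all pass, let electrode performance decide. Amphipol or nanodiscs have the advantage of needing no detergent in the electrolyte. If all fail, repeat at 30 to 35°C.

Reserve about 40 µg of each for a trial on the electrode with your actual illumination and mediators, because light and surface contact can change the ranking.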